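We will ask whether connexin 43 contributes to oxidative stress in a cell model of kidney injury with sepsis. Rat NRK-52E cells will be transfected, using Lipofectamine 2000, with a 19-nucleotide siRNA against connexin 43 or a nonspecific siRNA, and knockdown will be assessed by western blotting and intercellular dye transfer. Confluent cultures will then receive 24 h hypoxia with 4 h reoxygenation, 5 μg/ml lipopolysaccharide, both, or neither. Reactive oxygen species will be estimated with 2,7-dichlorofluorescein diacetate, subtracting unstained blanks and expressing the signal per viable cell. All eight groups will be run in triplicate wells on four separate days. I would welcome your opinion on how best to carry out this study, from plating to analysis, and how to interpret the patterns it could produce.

The central comparison is between two siRNAs under the same stress. Lipid exposure and general RNA effects should cancel, but sequence-specific silencing of other genes will not, because the control has a different seed sequence. To mislead, an unintended target would have to shift stress-induced oxidation about as much as connexin 43 does. At a low siRNA dose this is the less likely explanation, although neither blotting nor dye transfer excludes it. A second sequence in the key comparison would address it.

Probe handling and cell survival could also differ. Connexin hemichannels can release small dyes, so knockdown might improve retention, but that would tend to hide a fall in oxidation. Dividing by viable cells could exaggerate the signal in badly injured wells if dead cells contributed fluorescence. Since ruptured cells retain little dye, this error should be small when fluorescence and counts come from the same washed wells.

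The design is therefore workable. Cells should be transfected while subconfluent, with roughly 10–20 nM siRNA, and stressed about 48 hours later at matched confluence, with knockdown checked through to the endpoint. Lipopolysaccharide timing and medium changes should match across the relevant groups. The probe is best loaded at about 10 μM in serum-free medium for the last 30 minutes of reoxygenation, then washed and read promptly, followed by a direct viable-cell count. Daily means can be analysed with siRNA, hypoxia and lipopolysaccharide as factors and day as a block.

A smaller stress-induced rise after knockdown would support a contribution from connexin 43, and a disproportionate reduction under combined stress would suggest a role in amplifying the two insults. An equal proportional fall everywhere would point to basal redox state or probe loading. No change despite good uncoupling would argue against a major role, while an increase would suggest protection by connexin 43 or better dye retention. None of these patterns alone separates junctions from the protein's other functions.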